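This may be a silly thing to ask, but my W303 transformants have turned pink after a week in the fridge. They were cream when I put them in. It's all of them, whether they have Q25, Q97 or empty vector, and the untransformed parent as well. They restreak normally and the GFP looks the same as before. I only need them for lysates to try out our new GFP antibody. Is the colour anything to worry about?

No, the colour is normal, and your cells are fine for lysates. Standard W303 carries the ade2-1 mutation, which blocks adenine synthesis. Once the cells use up the adenine in the plate, an intermediate builds up and forms a red pigment in the vacuole, so colonies often turn pink during storage. That is why the parent does it too. The pigment won't affect a western, although it does add background under the fluorescence microscope.

For the antibody test, I would do this:

1. Grow a colony overnight in selective medium with adenine raised to about 100 mg/L, which keeps the cells cream. Use 2% raffinose as the sugar if your constructs are GAL driven.
2. Dilute to an OD600 of about 0.2 and let the cells double. For GAL constructs, add 2% galactose and induce for four to six hours.
3. Harvest about 2.5 OD units, leave the cells in 200 µL of 0.1 M NaOH for five minutes at room temperature, then pellet and boil for three to five minutes in 50 µL of SDS sample buffer.
4. Load 5 to 10 µL per lane, with Q25 as the positive control and the parent, grown in nonselective medium, as the negative. Empty vector also works as a negative, provided it doesn't express GFP itself.

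Judge the antibody on the Q25 lane. Q97 often looks faint because its aggregates stick in the well, so leave the stacking gel on for the transfer if you want to see them.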